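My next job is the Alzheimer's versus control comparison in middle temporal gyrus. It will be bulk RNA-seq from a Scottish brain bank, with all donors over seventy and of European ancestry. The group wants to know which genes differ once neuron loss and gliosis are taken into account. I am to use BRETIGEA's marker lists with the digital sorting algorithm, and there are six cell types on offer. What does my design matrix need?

My reflex is to paste in six columns, but each column is only worth having if the genes behind it agree. For neurons, astrocytes, oligodendrocytes, microglia and endothelial cells, they do, with median correlations somewhere around 0.4 to 0.8. For oligodendrocyte progenitors (OPCs) in this kind of cortex, the figure is about 0.1. Nothing in the output will warn me, and I would come away believing I had dealt with OPCs.

With this algorithm, the OPC proportions also change when the markers change. That is known with OPCs given fewer markers than the rest, which might account for some of the wobble, so I should keep the numbers equal in my own test.

My starting point is therefore five types. To give the sixth a fair hearing, I will take the top 100 markers per type, compute every pairwise Pearson correlation across donors, and note the medians. I need the same figure for random genes at matching expression levels. Then I will run the estimator 100 times, picking a fresh random 25 from each type's top 250, and see how well each type's estimates correlate from run to run. I am looking for OPC markers near 0.4 or higher, far clear of the random genes, with estimates as steady as the others.

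If they fail, I won't know why. Perhaps the markers are poor, or perhaps these donors all have much the same OPC content. If they pass, I will have shown consistency, with accuracy still open. Good counts from neighbouring tissue would get around all this, but I have none.

I shouldn't promise the group a better gene list, since people have left OPCs out without comparing that against leaving them in. I will also tell them that any true OPC change goes unmodelled. I'll build the matrix with five types and add the sixth only if it passes both tests.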